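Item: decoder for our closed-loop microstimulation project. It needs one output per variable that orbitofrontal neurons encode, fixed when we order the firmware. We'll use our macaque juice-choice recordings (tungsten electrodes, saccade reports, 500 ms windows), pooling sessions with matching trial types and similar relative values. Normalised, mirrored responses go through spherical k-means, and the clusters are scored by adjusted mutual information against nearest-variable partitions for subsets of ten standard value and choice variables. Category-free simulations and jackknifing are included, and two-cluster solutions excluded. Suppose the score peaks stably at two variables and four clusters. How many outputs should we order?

Four clusters and two variables look like agreeing answers, but mirroring gives every response an opposite, so each variable naturally supplies a pair of clusters. We really have one result, which is that two axes give the best match between partitions. The question is whether that counts what the neurons encode.

Noise seems an unlikely explanation. Jackknifing shows that the peak is stable, and the category-free simulations address whether we would see such structure without any categories. Neither tells us what the method returns when there are really three or four. Pooling sessions could smear the clusters, though matching trial types and relative values should limit that. Tungsten electrodes favour large, active cells, but we have no particular reason to think that would erase a whole class of value signal.

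The candidates themselves are more troubling. Our ten variables are all calculated from the same few offers and choices, so they are strongly correlated. Chosen value tracks total value, and each juice's offer value tracks whether that juice is chosen. After normalisation, distinct populations can lie close together on the sphere. Merging neighbours gives a clean boundary on which k-means and the variable partition agree, while separating them adds boundaries that noisy responses easily cross. Adjusted mutual information corrects for chance agreement, but it can still prefer the coarser description. Having excluded two clusters, we have landed on the smallest mirrored solution left, just as that preference would predict.

This matters because the usual account of this task has two offer values, chosen value and chosen juice. Those four could plausibly collapse onto one axis for overall value and another for juice preference, and firmware built that way would be unable to separate an offer from a decision.

We'll plan on four outputs, ordering once we've run simulated four-variable populations with our trial types and noise through the same pipeline. We're confident the peak alone doesn't justify two, and only moderately sure of four.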